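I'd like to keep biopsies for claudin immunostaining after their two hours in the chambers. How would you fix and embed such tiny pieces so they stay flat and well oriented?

I'd fix them flat on a support and embed them on edge in paraffin.

- Ease each biopsy onto damp nitrocellulose, mucosa up, and hold it loosely between biopsy pads in a cassette.
- Fix in 10% neutral buffered formalin for 6 to 24 hours, keeping the time consistent, then transfer to 70% ethanol.
- Dab with eosin for visibility and set on edge in 2% agarose before processing.
- Cut 4 µm sections through the centre, avoiding the crushed rim, and use heat retrieval, trying citrate pH 6 and Tris-EDTA pH 9.

If your antibody dislikes formalin, freeze unfixed tissue on edge in OCT and fix sections in cold methanol for 10 minutes. Include a biopsy preserved at collection, since chamber time alone can redistribute claudins.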